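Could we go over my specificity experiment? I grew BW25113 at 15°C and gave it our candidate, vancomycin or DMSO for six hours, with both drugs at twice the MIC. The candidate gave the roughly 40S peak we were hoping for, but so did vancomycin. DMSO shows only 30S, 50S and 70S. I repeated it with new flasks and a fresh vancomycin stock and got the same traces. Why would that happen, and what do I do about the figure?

Vancomycin itself can give a 40S particle after six hours at 15°C, about one doubling. Lysis damaging the ribosomes is the likeliest cause, though unconfirmed, and indirectly stalled assembly is also possible. True 50S precursors run there too, so your candidate could still be specific, but this peak doesn't establish that.

1. Repeat at five minutes, one hour and six hours, adding [14C]-uridine with each treatment to see newly made particles. Follow OD600 and check for lysis microscopically. An early peak unique to the candidate supports specificity.
2. Analyze RNA from both peaks and matching DMSO fractions. Fragmented 23S suggests breakdown, while unprocessed ends suggest a precursor. Then wash out the drug and chase with excess unlabeled uridine for three hours. Label in productive precursors should move into 50S and 70S.
3. Build the figure around an early time point if it separates the drugs, and show the six-hour traces too, including vancomycin. Otherwise, drop the specificity claim until you have independent evidence, such as resistance mutations.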